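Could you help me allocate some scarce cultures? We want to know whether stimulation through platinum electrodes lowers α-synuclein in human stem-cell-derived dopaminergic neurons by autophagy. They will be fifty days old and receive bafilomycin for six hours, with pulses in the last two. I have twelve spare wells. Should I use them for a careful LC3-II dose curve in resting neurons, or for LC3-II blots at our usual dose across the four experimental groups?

Think about which conditions each option represents. A dose curve describes an inhibitor acting alone, while your conclusion concerns the inhibitor combined with something else. When that second treatment interferes, even an excellent calibration gives false confidence, and an effect that slips past the block gets attributed to the wrong pathway.

For you, the second treatment is the pulses. If they compromise bafilomycin's action, α-synuclein could keep falling and you would rule out autophagy too soon. There is a specific reason to suspect this: in SH-SY5Y cells, stimulation can return LC3-II nearly to untreated levels with the drug still present. That finding is thinly supported and unexplained, and it may not extend to your neurons or electrodes.

Take the second option, because it tests the block where you need it. Assign three wells each to vehicle and bafilomycin, with and without pulses, ideally across three differentiations. Keep the drug on, and lyse as the pulses finish, since a recovery period could let LC3-II climb again. Look for a clear drug-induced increase in sham wells and a comparable increase in stimulated ones. Only with both in hand should you treat persistent α-synuclein loss as evidence against autophagy.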